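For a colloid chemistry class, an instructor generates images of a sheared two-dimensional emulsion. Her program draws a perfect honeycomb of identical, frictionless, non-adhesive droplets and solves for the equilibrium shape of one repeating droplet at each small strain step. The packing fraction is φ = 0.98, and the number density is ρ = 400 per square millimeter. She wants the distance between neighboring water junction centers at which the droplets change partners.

In real confined emulsions of mixed sizes, contacts can collapse while about one junction width is still flat, so their threshold needs calibration against movies and yielding. These images, however, come from an ideal honeycomb held at equilibrium. Its contacts shorten continuously until the junctions touch, and the classical derivation applies.

1. Uniform tension and equal droplet pressures make each junction the gap between three mutually tangent arcs of radius r.
2. The arc centers form an equilateral triangle of side 2r. Subtracting three 60-degree sectors leaves a junction area of (√3 − π/2)r².
3. A honeycomb has two junctions per droplet. Neglecting water in the films gives 1−φ = ρ(2√3 − π)r².
4. Each junction tip lies r/√3 from its center, so two tips meet at a center separation of ℓ = 2r/√3.
5. Eliminating r gives ℓ ≈ 2.0√((1−φ)/ρ).

Substituting her values gives 2.0√(0.02/400) millimeters, or about 14 micrometers. She can use this distance directly, with zero flat contact remaining at the moment of exchange.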